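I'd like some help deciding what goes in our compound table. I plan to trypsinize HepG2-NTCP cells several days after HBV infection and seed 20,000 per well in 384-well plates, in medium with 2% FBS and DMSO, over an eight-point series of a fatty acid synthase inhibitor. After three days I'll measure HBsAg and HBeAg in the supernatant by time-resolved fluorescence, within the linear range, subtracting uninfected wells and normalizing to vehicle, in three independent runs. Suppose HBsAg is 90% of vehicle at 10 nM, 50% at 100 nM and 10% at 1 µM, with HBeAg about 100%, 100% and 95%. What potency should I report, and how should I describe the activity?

HBsAg falls to half of vehicle at 100 nM, and the 90% and 10% values on either side fit an ordinary inhibition curve with a Hill slope near 1.

Blocking fatty acid synthesis in low serum could conceivably lower antigen simply by harming the cells. However, cell loss or a general failure of protein synthesis or secretion would lower HBeAg too, since it comes from the same infected cells over the same three days and is measured in the linear range. HBeAg is unchanged at the HBsAg midpoint and still 95% when HBsAg is down by 90%, so general toxicity does not explain this result.

Enter an HBsAg EC50 of about 100 nM, using the eight-point fits and their spread across your three runs for the final figure. For HBeAg, enter an EC50 above 1 µM, with about 5% inhibition at that concentration. Describe the compound as selectively reducing secreted HBsAg in HBV-infected HepG2-NTCP cells, with 90% inhibition at 1 µM and HBeAg essentially unaffected.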